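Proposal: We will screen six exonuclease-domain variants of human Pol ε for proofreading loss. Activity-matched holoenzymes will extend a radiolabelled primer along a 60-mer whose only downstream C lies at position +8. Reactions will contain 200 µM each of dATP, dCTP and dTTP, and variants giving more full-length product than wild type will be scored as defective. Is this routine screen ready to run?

Review: Not quite, because a single forced error is being asked to represent them all. Losing a correction step raises an error's frequency only if that step normally removes it. Where the intact enzyme already lets the error through, a damaged one has little room to look worse.

Here the error is forced opposite C. Under these conditions wild-type Pol ε can bypass C as often as exonuclease-dead enzyme does. It mostly inserts A, which may evade the exonuclease, although that explanation is unproven. A variant with no proofreading at all could therefore be scored as normal. Reports from other laboratories are mixed, so the proposal needs a pilot of its own.

Please add templates with a unique A, G or T, leaving out the complementary nucleotide in each case, and include an exonuclease-dead control. Retain 200 µM for the remaining dNTPs, and specify a several-hundredfold excess of primer-template so that stalled products are rarely rebound. Sample each minute for four minutes at 37 °C. Test the two controls on all four bases first, then screen the variants on those A, G or T templates that clearly separate them.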